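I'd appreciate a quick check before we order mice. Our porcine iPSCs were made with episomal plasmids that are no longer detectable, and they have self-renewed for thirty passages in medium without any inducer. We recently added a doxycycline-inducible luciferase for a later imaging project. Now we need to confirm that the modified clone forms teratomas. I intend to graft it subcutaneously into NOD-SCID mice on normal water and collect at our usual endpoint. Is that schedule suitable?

Yes, it is. Prolonged doxycycline followed by a brief withdrawal is meant for cells whose self-renewal depends on induced reprogramming factors, because their tumors can regress once induction stops. In your clone, doxycycline controls only luciferase, and the cells already propagate without it. Keep the normal water, monitor the animals and their masses, and collect at your approved size or time limit. Then assess histology alongside βIII-tubulin, smooth muscle actin and SOX17 staining, using a pig-specific marker to confirm that each lineage came from the graft.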